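Pelleting is meant to reveal which proteins join stress granules in yeast. I read that after mild heat, a protein can form visible foci yet fail to pellet with the usual markers, probably because it lets go during lysis. Crosslinking beforehand can recover it.

EDTA is meant to help a fluorescent probe reach bacterial walls. Yet some species that label without it go dark with it, possibly because it strips surface layers or necessary metal ions. Either way, preparation can create an absence that passes for a natural one.

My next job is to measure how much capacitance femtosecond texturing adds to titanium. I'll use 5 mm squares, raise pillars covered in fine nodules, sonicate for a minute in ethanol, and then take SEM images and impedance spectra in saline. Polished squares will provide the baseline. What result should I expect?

My nodules have to survive the bath much as the protein must survive lysis, or the binding sites EDTA. Standing pillars would prove as little as pelleted markers do. I expect a gain, but suspect it will be smaller than the texture could deliver, and I might wrongly fault the laser settings.

Unlike the microbiologist, I can't treat untouched samples as the truth, since loose debris adds temporary area.

On Pt-10Ir textured near 10 J/cm², one minute of ethanol sonication can remove 5–10 µm pieces, reducing capacitance and charge storage on a seemingly intact surface. CO₂ snow gives comparable stability, smaller losses (up to 2–4 µm) and generally better performance. Titanium needs its own test. I'll compare sonicated, snow-cleaned and uncleaned squares, three each, imaging fixed sites before cleaning, after cleaning and after cycling. Among the stable surfaces, I'll pick the highest capacitance.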